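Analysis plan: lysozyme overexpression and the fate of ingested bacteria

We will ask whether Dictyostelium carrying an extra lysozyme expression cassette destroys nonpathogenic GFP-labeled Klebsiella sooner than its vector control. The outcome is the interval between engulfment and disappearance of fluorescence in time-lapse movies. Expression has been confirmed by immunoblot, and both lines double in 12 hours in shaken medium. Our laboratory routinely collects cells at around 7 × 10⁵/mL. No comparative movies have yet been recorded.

Routine early exponential harvesting could conceal the effect we seek. Such cells already extinguish Klebsiella in 3–5 minutes, leaving an improved line only a few frames to gain. We will therefore slow the baseline by growing both lines to higher density.

1. Density will be chosen using vector cells only, harvested at 0.7, 2, 3.5 and 5 × 10⁶/mL. We will adopt the lowest value that yields median fluorescence survival of 15–20 minutes while preserving motility and feeding, and lock it before any comparison.

2. Cultures will be seeded at target density / 2^(t/d), where t is growth time and d is that line's measured doubling time. A target of 3.5 × 10⁶/mL after 24 hours would require 8.75 × 10⁵/mL. Harvest counts must agree closely, because an overgrown control would create a false lysozyme benefit.

3. Amoebae and bacteria will be washed in pH 6 phosphate buffer with 100 mM sorbitol, and combined at about one amoeba to three settled bacteria. We will record every 30 seconds for two hours, in five planes 3 µm apart to distinguish destruction from defocusing.

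4. Eight independent experiments will each include both lines, with about 30 bacteria scored per line.

5. Kaplan–Meier curves will start at engulfment, with bacteria censored if still fluorescent at their last observation. Each experiment will contribute one replicate value, 100 × control AUC / lysozyme AUC, where AUC is the area under the curve over 0–75 minutes. Values above 100 indicate acceleration.

6. We will verify that controls remained slow, that differences do not follow harvest counts, and that phagocytosis and macropinocytosis rates are comparable.

The slowing has no established mechanism and rests on one amoeba–bacterium pairing, so step 1 also tests whether it holds here. Our conclusions will be restricted to dense cultures.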